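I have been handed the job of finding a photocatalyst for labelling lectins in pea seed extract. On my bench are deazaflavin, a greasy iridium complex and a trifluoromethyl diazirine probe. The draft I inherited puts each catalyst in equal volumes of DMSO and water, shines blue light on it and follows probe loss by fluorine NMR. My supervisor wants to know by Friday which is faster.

That solvent is there for the iridium's sake. Excited deazaflavin will oxidise the DMSO to dimethyl sulfone and wear out sooner, so I could mistake a dying catalyst for a slow one. My extract is aqueous anyway. I will mix 980 µL of phosphate-buffered saline with 10 µL each of 10 mM probe and 1 mM deazaflavin in DMSO, leaving just 2% DMSO. The iridium can stay in the original mixture, under otherwise identical conditions. The penalty's size is poorly known, so I will also run deazaflavin in that mixture to measure it.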